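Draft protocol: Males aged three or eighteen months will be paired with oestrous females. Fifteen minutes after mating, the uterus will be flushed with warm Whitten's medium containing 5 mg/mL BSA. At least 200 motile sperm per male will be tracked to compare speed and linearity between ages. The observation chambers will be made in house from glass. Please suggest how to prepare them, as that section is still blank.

Comments: As drafted, the only defence against adhesion is inherited from work on cells at an earlier stage. Such a defence may lapse when the cell surface changes, and captive cells that still move are then averaged in with the travellers.

Here the defence is albumin, and the change probably comes from accessory gland secretions. Straight-line velocity and linearity would read low, and any effect of age on stickiness could be reported as an effect on swimming.

Unlike epididymal sperm, most fresh ejaculated mouse sperm become stuck to glass by their heads even with BSA. You need a nonadhesive surface proven on your own samples, so add these steps.

1. Dip warm, clean slides and coverslips in molten 0.5–1% agarose in water, then drain and dry them.
2. Assemble them, coated faces inward, with 100 µm spacers. Rehydrate with medium at 37°C and drain.
3. Divide a fresh ejaculated sample between coated and uncoated chambers, and score continuous and intermittent attachment on video.
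4. Proceed if about 10% or fewer attach and beating is preserved. Otherwise, check the film for gaps or try poly-HEMA.
5. Film at a short, fixed time after mating, calculate kinematics from unattached tracks, and report each male's attached fraction.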